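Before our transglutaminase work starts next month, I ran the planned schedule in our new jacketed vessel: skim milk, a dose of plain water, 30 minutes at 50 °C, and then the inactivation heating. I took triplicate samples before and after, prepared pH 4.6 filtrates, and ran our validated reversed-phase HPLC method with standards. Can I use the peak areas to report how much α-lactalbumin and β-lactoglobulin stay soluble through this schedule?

The standard calculation divides the final peak area by the initial one, and its weakness is that anything new eluting in the same place counts as surviving protein. That matters in milk on which transglutaminase has acted, where cross-linked products probably overlap the whey peaks and can mask losses. Your vessel received only milk and water, so there are no such products. Go ahead with the areas.

Confirm that the injections fall within your calibration range, then convert each area to concentration. Correct for the added water and for dilution during acidification. For each protein, calculate:

Percentage remaining soluble = 100 × concentration after heating/concentration before heating.

Report the mean and spread of your triplicates. Denatured whey protein is removed with the casein at pH 4.6, so a decrease beyond repeatability can be read in the normal way, as heat denaturation. A value near 100% means that the schedule caused no detectable loss of soluble protein. Your validated method covers these samples, and you need no confirming gel for this report.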